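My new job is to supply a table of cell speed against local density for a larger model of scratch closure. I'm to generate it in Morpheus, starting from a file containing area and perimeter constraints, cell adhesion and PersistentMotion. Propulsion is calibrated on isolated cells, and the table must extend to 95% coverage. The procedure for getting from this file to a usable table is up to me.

The calibration covers objects moving freely, but I'll be using them where they press on each other, and no rule says that they must hold together. A missing rule can go unnoticed until there is something to gain by breaking it. Once blocked, a driven object may advance by shedding parts through the obstruction.

My cells are only pixel labels, and scattered pixels can still add up to the right area. The dense end of the table could therefore be too fast. The closure model would inherit an overly mobile sheet behind the wound edge, with no trace of where the error came from.

I know that PersistentMotion can make speed grow with density, and that enforcing connectivity can flip the slope. The likely explanation is that broken cells travel through their neighbours. I don't know how large the effect is at my settings, so I'll have to measure it.

I'll view the densest runs with one colour per cell and record the fraction in multiple pieces at each coverage. Then I'll duplicate the series, adding only ConnectivityConstraint, and compare speed and persistence time. A gain in speed without persistence will make me particularly doubtful. Because the constraint refuses moves, I'll recheck the isolated-cell calibration, adjust it if needed, and fill the table from runs in which cells stay intact.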